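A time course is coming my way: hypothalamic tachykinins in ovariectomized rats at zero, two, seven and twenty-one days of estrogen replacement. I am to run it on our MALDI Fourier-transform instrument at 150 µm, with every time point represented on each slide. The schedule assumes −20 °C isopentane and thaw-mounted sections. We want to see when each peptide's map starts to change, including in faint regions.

The natural first move is to freeze quickly, treat every time point alike and trust the instrument with the weak peaks. But resolving power doesn't undo what the preparation costs. Even with freezing under way a minute after decapitation, many intact tachykinins give only a half to a sixth of the signal available from heat-stabilized rat brain. Fragments run some two to ten times higher, and certain peptides disappear from regions where heating reveals them.

Uniform handling won't rescue a faint region, either. If its signal sits below detection on both day zero and day two, I could miss an early change and date the response too late.

Heating before freezing improves detection of the intact forms, so it must be in place from the first collection. I can put each fresh brain in a conductive stabilizer, evacuate the holder and begin a minimal-compression run at one minute. A little distortion should be tolerable at my pixel size.

All four time points will get 95 °C first, followed by storage at −80 °C.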